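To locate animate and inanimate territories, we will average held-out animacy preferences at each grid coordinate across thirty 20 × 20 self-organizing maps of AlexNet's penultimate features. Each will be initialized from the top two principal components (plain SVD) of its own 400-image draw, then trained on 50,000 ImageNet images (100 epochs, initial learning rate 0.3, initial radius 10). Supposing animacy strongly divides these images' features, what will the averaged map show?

A self-organizing map places similar inputs near each other, but nothing in its training ties a category to a particular side of the grid. Orientation comes largely from initialization. If animacy strongly divides the features, it will probably lie along a leading principal component, and each map should develop clear animate and inanimate territories.

However, the sign of a singular vector is arbitrary. Plain SVD on different 400-image draws can return essentially the same axis pointing in opposite directions, and the two components can also swap or rotate if their variances are close. Training won't restore a common orientation, because a mirrored map fits equally well, and the broad early updates allow further reorientation. A given coordinate can therefore be animate in some runs and inanimate in others.

We should expect the averaged map to be washed out, despite strong segregation in the individual maps. With balanced flips, opposing preferences will largely cancel. Any remaining gradient or centre-to-edge pattern will reflect the mix of orientations and the unequal sizes of the territories, so a weak average cannot be read as weak animacy organization.

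We will instead measure segregation within each map and summarize those scores across runs. For the composite, we will align each map to a reference using the eight rotations and reflections of the square, chosen from training data alone, and only then average the held-out preferences. That should recover the two territories.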